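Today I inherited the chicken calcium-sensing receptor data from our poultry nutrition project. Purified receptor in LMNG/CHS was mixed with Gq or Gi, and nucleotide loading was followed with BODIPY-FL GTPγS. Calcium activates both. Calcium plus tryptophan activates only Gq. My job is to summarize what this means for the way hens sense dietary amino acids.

Before I say anything about hens, I need to know whether Gi also goes missing in a bilayer. A solubilized receptor can drop one partner with one ligand mixture and otherwise look normal. Neither the CHS nor the surviving responses rule that out.

I will split one preparation between detergent and 12% bicelles (DMPC:CHAPSO, 2.8:1). Both G proteins get no added agonist, calcium, tryptophan, and the pair, at saturating doses. I will stay well below the temperature that halves receptor activity in 30 minutes. Each environment supplies its own unstimulated baseline for Dunnett's test.

Should lipid bring Gi back, I will describe an environment-dependent loss. To argue that tryptophan redirects signaling, I need the loss to hold in bicelles and in cells given both ligands, with IP1 reporting Gq and cAMP suppression reporting Gi.

I know of no evidence either way for the bird receptor, so only the experiment can decide. Today's summary will name the detergent and say that the missing response may reflect the missing bilayer.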